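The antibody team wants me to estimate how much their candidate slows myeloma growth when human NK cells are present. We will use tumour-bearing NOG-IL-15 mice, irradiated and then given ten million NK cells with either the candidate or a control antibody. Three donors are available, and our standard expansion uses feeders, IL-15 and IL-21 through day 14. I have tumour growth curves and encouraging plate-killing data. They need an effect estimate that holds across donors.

That estimate depends on the animals getting through the first two days. NK cells lifted straight from cytokines are activated, and certain donors' cells can cause severe weight loss. I could lose those groups or wrongly blame the antibody. Removing T cells targets later graft-versus-host disease, so I cannot count on it here.

The main change is to let the cells rest. I will grow first-cycle cultures, which engraft better than re-expanded frozen ones, and make a surplus to cover losses. On day 12 I will wash each donor's cells and replate them with no cytokines at all. Dropping only IL-21 is not known to be enough. Engraftment and antibody-dependent killing should survive the pause.

The mice will be weighed and irradiated on day 10. I will start at 0.9 Gy and confirm it on our machine, because the 1.5 Gy that suits NSG-IL-15 mice is too harsh for this strain.

On day 14 I will dose by a fresh viable count. Against an aliquot left in cytokines, I want to see CD69 down and CD16, NKp46, NKG2D and CD38 preserved. Weighing continues at injection and daily, with extra attention at 24–48 hours.

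The evidence is slim and other labs have had mixed outcomes, so each donor gets a pilot beside irradiation-only mice. I am looking for level weights and no detectable human interferon-gamma in plasma, although that cytokine is not proven to cause the illness. If the cells still cause loss, I will try up to four days' rest for all donors, watching viability. Because effects on marrow homing are unknown and matter in myeloma, I will include an unrested comparison.

Finally, I will count human CD45-positive, CD56-positive blood cells weekly, expecting a peak at one to two weeks and about a month's persistence. Peaks can differ by tens of times between donors, so I will randomise and compare antibodies within each donor before combining the estimates.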